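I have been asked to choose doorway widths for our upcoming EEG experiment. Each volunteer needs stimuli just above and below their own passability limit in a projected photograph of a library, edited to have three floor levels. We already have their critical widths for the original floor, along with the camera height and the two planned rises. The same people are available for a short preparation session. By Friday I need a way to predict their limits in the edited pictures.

Most people would shrink each threshold in proportion to camera height minus the rise. I doubt that would center my stimuli. Viewers need not place their eye level at the vanishing point, and they may shift it upward with the floor. I could predict twice the real shrinkage and end up with supposedly passable doors that look too narrow.

I therefore need everyone's experienced eye height in all three pictures. With the original posture and viewing geometry, and one door width, they will adjust a thin horizontal line to eye level. I will average ten settings per picture, alternating top and bottom starts, randomizing pictures and including a blank to expose unrelated bias.

I will measure h on the screen from each picture's own sill to the mean line. Then H = hD/d, with D the simulated door distance and d the screen distance. My predicted limit is the original limit times H(raised)/H(original).

That proportionality has only thin support, and floor texture may also matter. Before recording, I will collect some raised-floor thresholds and report their ratios to both subjective and geometric height, to see which stays steadier.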